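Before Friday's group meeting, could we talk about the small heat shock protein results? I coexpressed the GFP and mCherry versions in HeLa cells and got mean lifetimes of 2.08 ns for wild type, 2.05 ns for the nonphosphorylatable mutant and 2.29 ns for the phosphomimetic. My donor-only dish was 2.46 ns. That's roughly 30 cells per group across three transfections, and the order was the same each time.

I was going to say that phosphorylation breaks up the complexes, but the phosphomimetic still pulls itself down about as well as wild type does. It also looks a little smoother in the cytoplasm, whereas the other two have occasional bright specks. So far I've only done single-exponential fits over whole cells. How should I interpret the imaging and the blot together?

My best bet is that the phosphomimetic forms smaller oligomers that still self-associate. Small heat shock proteins such as HSPB1 commonly shift from large assemblies toward dimers on phosphorylation. Each GFP then has fewer mCherry neighbours, so FRET falls, but a dimer can still co-IP perfectly well.

Your apparent efficiencies are about 15% for wild type, 17% for the nonphosphorylatable mutant and 7% for the phosphomimetic. The lifetime gap looks reproducible, but I wouldn't interpret the 0.03 ns between the first two. Show the three transfection means and use those as your replicates.

Those efficiencies all rest on one donor-only dish. Even a mutation far from the tag can shift GFP's own lifetime by as much as your gap, though how often is unknown. Image each GFP variant alone alongside its FRET pair, and recalculate against its own baseline.

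The main alternative is lower acceptor expression in the phosphomimetic cells. Before Friday, plot lifetime against mCherry intensity and the mCherry to GFP ratio, and check that the gap survives at matched levels. Then mask out the specks and refit the diffuse cytoplasm. If the gap remains, it reflects the diffuse pool, whereas if it vanishes, the specks are driving it and could be overexpression aggregates. A phasor plot or a pooled two-component fit with one lifetime fixed at that variant's donor-only value can suggest whether fewer donors are transferring, though neither gives oligomer size.

To separate smaller assemblies from a change in tag geometry, run native PAGE or size exclusion on lysates. Include untagged protein if you can, since fluorescent tags can disturb these oligomers. To test phosphorylation itself, stimulate it (for HSPB1, try 0.5 mM arsenite for 30 to 60 minutes) and confirm by phosphoblot. The wild-type lifetime should rise while the nonphosphorylatable mutant stays low.

For Friday, I'd say: "The phosphomimetic shows reduced apparent FRET but retains self-association, consistent with smaller or rearranged oligomers. Donor-only controls for each variant are next."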